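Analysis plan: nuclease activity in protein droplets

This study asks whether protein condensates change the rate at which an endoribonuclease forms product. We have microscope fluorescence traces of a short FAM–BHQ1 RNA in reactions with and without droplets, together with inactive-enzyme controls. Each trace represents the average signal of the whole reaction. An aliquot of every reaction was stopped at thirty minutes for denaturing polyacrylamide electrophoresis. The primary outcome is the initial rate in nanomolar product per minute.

The gel will set the scale of every trace, so we will first establish the relative brightness of its bands. Equimolar uncleaved and fully cleaved standards will accompany the aliquots. After scanning without stain and subtracting background, we will define f as the cleaved standard's signal divided by the uncleaved standard's.

Neither FRET distances nor solution quenching will be used to set f. Denaturing electrophoresis can remove most BHQ1 quenching, so that intact probe gives more than half the product's signal per mole. Either source could therefore greatly understate cleavage and distort the comparison of rates. The likely mechanism, chemical modification, is unconfirmed, and no general value of f is established.

Thirty-minute conversion will be P/(P + f × S), where P is product intensity and S is intact intensity. We will subtract the inactive control from each trace and scale the result to that conversion at thirty minutes, without assuming completion. Multiplying the initial slope by the starting RNA concentration will give the rate.

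If P + f × S drifts with conversion across equally loaded lanes, we will recheck f and sample recovery before comparing conditions.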